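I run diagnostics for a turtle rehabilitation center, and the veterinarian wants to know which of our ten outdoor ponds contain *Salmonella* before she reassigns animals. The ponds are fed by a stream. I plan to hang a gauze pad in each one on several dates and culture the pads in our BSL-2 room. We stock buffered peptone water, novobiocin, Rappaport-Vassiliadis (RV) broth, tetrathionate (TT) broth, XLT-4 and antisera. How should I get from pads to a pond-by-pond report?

Most people would pre-enrich, subculture into RV and TT, and call a pad negative if neither yielded anything. However, both broths are selective, and they can fail together on waterborne *Salmonella* that would grow if the pre-enrichment went straight onto agar. Your veterinarian could then move animals into a pond wrongly listed as negative. Build in a direct plate from the start.

1. Shake each pad in 100 mL buffered peptone water containing 40 mg/L novobiocin for 20–24 hours at 42°C. Plain peptone at 37°C may let competitors crowd the direct plate.
2. Streak that culture onto XLT-4 the day it finishes. This is the step that catches what the broths lose. If you must postpone it, refrigerate the culture and streak it before reporting any negative.
3. From the same culture, add 0.1 mL to 10 mL RV and 1 mL to 10 mL TT. Incubate for 20–24 hours, with RV at the standard 42°C and TT at 37°C, then streak them onto separate XLT-4 plates.
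4. Keep all plates at 37°C and inspect them after 24 and 48 hours.
5. Purify up to three suspect colonies and confirm them with your antisera, since appearance alone is insufficient.
6. Report a pond as positive if any route gives a confirmed isolate. Use "not detected" only when every plate, including the direct ones, is negative, and explain that this does not prove absence.
7. Record each route's result, and use the same routes on every date.

Good growth of a stock control strain is no reason to drop the extra plate, because healthy cells cannot show whether stressed ones are being lost. Stress is still only a proposed explanation, and the evidence is too thin to predict the gain in turtle ponds or at your RV temperature. To find out, divide the pads positive only by direct plating by all positive pads. Keep running the broths alongside it.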